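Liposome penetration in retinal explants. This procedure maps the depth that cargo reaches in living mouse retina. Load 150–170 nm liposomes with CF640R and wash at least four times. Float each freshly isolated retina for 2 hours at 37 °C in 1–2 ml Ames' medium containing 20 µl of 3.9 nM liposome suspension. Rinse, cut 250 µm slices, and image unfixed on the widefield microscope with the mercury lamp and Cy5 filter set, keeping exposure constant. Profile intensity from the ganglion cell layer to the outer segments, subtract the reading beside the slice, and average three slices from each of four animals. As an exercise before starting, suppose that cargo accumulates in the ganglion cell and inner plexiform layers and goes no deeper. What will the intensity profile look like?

The profile should be high across the ganglion cell and inner plexiform layers, fall at the border with the inner nuclear layer, and remain low out to the outer segments. The fall will be a slope, because widefield imaging of a 250 µm slice collects scattered and out-of-focus light.

Subtracting the reading beside the slice does not remove the tissue's own fluorescence, which varies between layers and could in principle add a false peak over the photoreceptors. To do so, it would have to rival the dye in the Cy5 channel. However, NADH, flavins and retinoids are excited mainly by ultraviolet and blue light and respond very little near 640 nm. The lipofuscin-rich pigment epithelium is largely left behind when the retina is isolated, and there is no fixative to add fluorescence. Accumulated CF640R, a bright far-red dye, should stand well above what remains.

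The expected shape therefore holds, with a strong signal over the two inner layers tapering to a low, nearly flat baseline across the outer retina.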